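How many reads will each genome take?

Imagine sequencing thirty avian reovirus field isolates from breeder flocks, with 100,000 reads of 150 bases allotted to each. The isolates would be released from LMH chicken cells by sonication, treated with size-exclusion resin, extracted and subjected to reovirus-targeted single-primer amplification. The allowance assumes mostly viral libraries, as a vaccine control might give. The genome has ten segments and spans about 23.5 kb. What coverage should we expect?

Each read comes from a library molecule, and only viral molecules add coverage. With N reads of length L and viral fraction f, mean depth is D = N × L × f / 23,500. Here D is about 640f.

Host nucleic acid survives resin and competes despite amplification, so f can be a few percent for field isolates. Taking f = 0.03 gives only about 19×. A vaccine control cannot supply f, because it can yield far more, though only one strain supports this.

To raise f, deplete host rRNA before reverse transcription with chicken ribosomal and mitochondrial probes, RNase H, DNase I and 2.2X beads. Retain all the steps, as the gain may not come solely from rRNA removal. In these lysates f then usually exceeds 0.5, giving roughly 320× or better.

Rearranging gives N = 23,500 × D / (L × f). Try D = 200 first, aiming for 30× on every segment. Isolates lacking plaque purification may still fall short, and depth does not ensure completeness. Therefore deplete, measure f in a pilot of these isolates, and confirm ten assembled segments before fixing N.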